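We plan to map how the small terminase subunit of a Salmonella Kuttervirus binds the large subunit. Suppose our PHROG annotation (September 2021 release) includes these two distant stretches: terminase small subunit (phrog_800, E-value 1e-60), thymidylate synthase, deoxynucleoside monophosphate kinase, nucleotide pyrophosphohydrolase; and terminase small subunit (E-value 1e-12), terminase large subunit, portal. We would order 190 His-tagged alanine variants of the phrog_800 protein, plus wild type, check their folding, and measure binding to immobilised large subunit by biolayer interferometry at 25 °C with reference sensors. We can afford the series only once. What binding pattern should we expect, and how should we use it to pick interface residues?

I have two candidates for one job, so before predicting a binding pattern I need to know which is the small subunit. The E-value of 1e-60 favours the phrog_800 protein, but it only establishes membership of that family. It says nothing about whether the family's label is right, and a mistaken label would pass to every member. The other hit, at 1e-12, is quite convincing for a protein as short and divergent as a small terminase.

Gene order gives me independent evidence. Small subunit, large subunit, portal is the classic packaging arrangement. The phrog_800 gene instead sits with a thymidylate synthase, a nucleotide kinase and a pyrophosphohydrolase. Kutterviruses carry modified thymidine derived from hydroxymethyluracil, and these look like the enzymes that supply its precursor. I suspect phrog_800 is another DNA modification enzyme, though that is an inference from its neighbours. Could it be a displaced small subunit? Terminase genes can be separated, but there is already a good candidate beside the large subunit, so I would have to assume either a second copy or a coincidental false hit in exactly the right place.

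I would therefore expect little or no specific binding from wild type and all 190 variants. Folding checks would not warn me, since the wrong protein can fold perfectly well, and reference sensors would not remove weak sticking to the large subunit itself. Worse, alanine substitutions that changed charge or aggregation could alter that sticking and resemble hot spots. I could not pick interface residues from such a pattern.

The risk of spending the only series on the wrong protein is too high, so I would not order it. I would redesign around the gene beside the large subunit, first testing both wild-type candidates for saturable binding, since even genuine terminase subunits can associate weakly without DNA. Only with a measurable interaction would I order the scan, taking as interface candidates the substitutions that weaken binding while preserving folding and oligomerisation.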